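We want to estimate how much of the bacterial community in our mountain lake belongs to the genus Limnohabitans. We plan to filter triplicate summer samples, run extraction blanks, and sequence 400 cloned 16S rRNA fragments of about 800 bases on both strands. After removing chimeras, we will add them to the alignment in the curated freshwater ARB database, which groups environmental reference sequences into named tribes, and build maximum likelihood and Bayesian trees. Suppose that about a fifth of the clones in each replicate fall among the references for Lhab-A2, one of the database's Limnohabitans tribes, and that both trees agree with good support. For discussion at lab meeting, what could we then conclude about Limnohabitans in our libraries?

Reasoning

A fifth of 400 clones is about 80, giving a sampling margin of roughly four percentage points overall, and agreement among replicates makes a chance excess unlikely. Blanks and chimera removal address the main artificial sources of such a cluster. Extraction efficiency, primer matching and rRNA gene copy number can distort its share relative to cells in the lake, but they do not undermine a statement confined to the libraries.

Reads of 800 bases on both strands should be adequate for placement in a tribe, and two well-supported trees make that placement credible. Both trees, however, use the same alignment and reference labels. They show that the clones belong with Lhab-A2, while the further step from Lhab-A2 to Limnohabitans rests entirely on the database's naming.

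That step is less secure. The tribes are clusters of largely environmental sequences, whereas a genus is anchored by the type strains of its described species. Limnohabitans lies close to Polaromonas, Rhodoferax and Curvibacter, and 16S separates these genera only narrowly. A database could be right about most of its tribes and still attach one to the wrong genus. Because all these clones fall in a single tribe, such an error would transfer to the entire fifth, and neither replication nor stronger branch support would expose it. Lhab-A2 is also associated with the cold-water GKS16 cluster, which may lie nearer Polaromonas, making this a practical concern in a mountain lake.

For lab meeting, the sound conclusion is that about 20% of the clones belong to Lhab-A2 as the database defines it, with their genus still unconfirmed. The tribe assignment is very likely right, but there is a substantial risk that counting it as Limnohabitans would greatly overstate that genus. Before using the name, rebuild the trees with near-full-length type-strain sequences from Limnohabitans and its neighboring genera, and check whether the clones and Lhab-A2 references fall inside the group defined by the Limnohabitans type strains.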